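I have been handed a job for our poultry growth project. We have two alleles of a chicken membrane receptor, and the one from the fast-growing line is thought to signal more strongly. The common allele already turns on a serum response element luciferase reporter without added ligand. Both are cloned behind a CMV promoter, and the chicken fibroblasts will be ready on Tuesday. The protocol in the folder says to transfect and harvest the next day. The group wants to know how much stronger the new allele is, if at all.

The harvest time needs the most thought. If the common allele is already active, a day of overexpression could push both responses to their ceiling. The weaker allele would catch up, and even a threefold difference could disappear. My instinct is to give a membrane receptor time to traffic and relay its signal, but indirect signaling alone is no reason to wait.

Here is what I will do.

1. I will transfect 100 ng of receptor plasmid and 100 ng of reporter per well of a 24-well plate, with neutral plasmid controls, and lyse about 9 hours after adding the mix. If I get only one run, this is it.
2. If there are spare cells, I will also titrate each receptor for a 24-hour harvest, doubling from about 6 ng until the signal levels off. Reporter stays fixed, and neutral plasmid keeps total DNA constant. Simply halving the usual dose might leave me on the plateau.
3. I will divide each allele's signal by the neutral control from the same harvest, then divide the new allele's induction by the common allele's. Each dose and time gets its own ratio, since pooling would dilute a real gap.
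4. I will trust conditions where both alleles clearly exceed the control and still rise with more DNA or time. If signals barely clear baseline, I will harvest somewhat later. If they flatten and merge, I will go earlier or use less plasmid.
5. I will immunoblot matching wells at that same time and dose, because extra protein could pass for extra activity.

With equal protein, a gap that appears early and at low doses, then closes at high doses, would support greater potency. A tie on the plateau would settle nothing.

The 9-hour figure has little evidence behind it, so I must check the window for these fibroblasts and this reporter. Every ratio I send the group will carry its time and dose.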